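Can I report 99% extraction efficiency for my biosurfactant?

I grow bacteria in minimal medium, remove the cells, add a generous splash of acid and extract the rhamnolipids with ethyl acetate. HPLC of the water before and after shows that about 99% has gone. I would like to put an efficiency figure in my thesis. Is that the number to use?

Measure the ethyl acetate itself, and extract at pH 3.0, correcting overshoot with NaOH before adding solvent. Recovery is organic concentration times measured organic volume, divided by starting mass. Your 99% only describes removal. Too much or too little acid promotes a layer between the liquids, probably protein, where half your product could sit. Another extraction of the water won't retrieve it. The best pH isn't firmly established, so for your strain, compare triplicates at pH 2, 3, 4 and 5 for organic recovery and a clean boundary.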